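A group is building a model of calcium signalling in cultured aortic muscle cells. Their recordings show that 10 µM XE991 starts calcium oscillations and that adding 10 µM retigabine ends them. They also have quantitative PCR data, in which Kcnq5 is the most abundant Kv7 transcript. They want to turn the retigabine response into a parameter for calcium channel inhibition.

That parameter depends on how much of the response potassium current already explains.

Let the starting Kv7 current be Iv. With simple binding, blocked and free channels stand in the ratio concentration/IC50, so the free fraction is u = 1/(1 + concentration/IC50). Thus Ix = u × Iv. If retigabine enhances the remainder F-fold at the relevant voltage, Ir ≈ F × u × Iv.

Assigning the whole response to calcium channels assumes u is nearly zero. That is reasonable for Kv7.4, which retigabine barely rescues. However, 10 µM XE991 leaves roughly half the current through Kv7.5-containing channels. Then F = 2 restores baseline, and anything larger overshoots it.

Since the binding formula is approximate, measure the three currents by voltage clamp. Dividing current regained by current lost gives recovery, (Ir − Ix)/(Iv − Ix). If this approaches or exceeds one, these oscillations cannot supply your parameter. Fit it only to effects that survive verified, near-complete block. Findings differ between laboratories, so use measurements from your own cultures.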